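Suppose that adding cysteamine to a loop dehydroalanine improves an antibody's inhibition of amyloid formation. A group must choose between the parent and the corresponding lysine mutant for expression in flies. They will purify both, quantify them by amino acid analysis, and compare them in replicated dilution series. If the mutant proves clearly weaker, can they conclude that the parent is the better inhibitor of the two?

Unequal protein concentrations would be the first suspicion, but amino acid analysis takes care of that. More interesting is the move from a chemically made hit to a biologically made imitation. Changing routes can discard unseen features on which activity depends. Addition to dehydroalanine yields both D and L residues and might rearrange a loop, which may be why encoded lysine can lack a cysteamine adduct's benefit.

That difference misleads only when one protein's activity is credited to the other. Here, both candidates are encoded, and both are measured directly. The adduct's gain may well have been lost, but the adduct is not a candidate, and nothing about it can change their ranking.

The conclusion stands. The group should read the curves as usual and take the parent forward.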